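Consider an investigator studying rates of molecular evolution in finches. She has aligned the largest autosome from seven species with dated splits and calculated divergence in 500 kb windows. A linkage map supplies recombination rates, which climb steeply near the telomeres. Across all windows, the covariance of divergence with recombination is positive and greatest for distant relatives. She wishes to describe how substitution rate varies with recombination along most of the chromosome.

The pooled figure cannot settle this. Terminal regions may combine high recombination with faster substitution, partly through GC-biased gene conversion. Even a divergence excess of a few percent there can conceal an interior relationship of the opposite sign.

First plot divergence by position, and look for ends that bend further upward in older pairs. If they do, calculate each covariance again for the central half, shifting the boundaries around the bend to test stability. Regress both sets of covariances on split time. Each slope estimates 2·Cov(k, r), where k is substitution rate and r is recombination rate. Obtain intervals by resampling identical genomic blocks for every pair.

A central covariance that is negative and declines with time means that the more highly recombining interior windows substitute more slowly. More effective removal of harmful mutations would explain this, although mutation rate variation could too. Present the central and complete analyses separately. Support for this reversal is uneven across laboratories, so test each finch chromosome before generalizing.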